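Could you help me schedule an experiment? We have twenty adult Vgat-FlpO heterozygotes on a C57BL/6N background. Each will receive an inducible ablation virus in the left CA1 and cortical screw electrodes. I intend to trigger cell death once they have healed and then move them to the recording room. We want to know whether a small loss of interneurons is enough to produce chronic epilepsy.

The seizures on such a recording include any that the lesion produces and any that the mouse would have had anyway. That second share can be large. In an affected Vgat-FlpO colony, roughly half of operated heterozygotes seize within a week of recording with no ablation at all. Your schedule could not tell the two apart, so change it as follows.

1. Reserve some carrier littermates to receive the same virus and electrodes but no trigger.
2. After two weeks of healing, record everyone by continuous video-EEG for seven days.
3. Trigger ablation, and keep recording through treatment and the next four weeks.
4. Score each week separately, since an early burst does not establish chronic epilepsy.

This costs an extra recording week, and whether another design would do better is untested.

If every baseline is quiet and lasting seizures emerge only in the ablated group, report evidence of new epilepsy. If mice seize beforehand, compare how much each group changes, and limit any claim to aggravation of existing epilepsy.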